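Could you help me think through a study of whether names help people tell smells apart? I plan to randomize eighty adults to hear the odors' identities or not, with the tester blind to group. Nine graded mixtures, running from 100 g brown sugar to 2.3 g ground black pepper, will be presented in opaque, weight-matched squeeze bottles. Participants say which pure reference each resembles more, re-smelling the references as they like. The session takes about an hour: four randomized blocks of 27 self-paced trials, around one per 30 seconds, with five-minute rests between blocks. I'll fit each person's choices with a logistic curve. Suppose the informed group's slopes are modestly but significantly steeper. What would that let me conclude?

Let's sit in a participant's nose. We get a few brief sniffs, then room air for most of each 30 seconds, and a five-minute rest after about 14 minutes. Our receptors adapt a little and largely recover between trials, though pepper's tingle may linger. Could fatigue build up? Some could, but both groups follow the same schedule, and shuffled trials spread it across mixtures. It would tend to flatten everyone's curves. To create the difference, it would have to affect the uninformed group more, say through much heavier re-smelling. With these gaps that seems unlikely to dominate, and we can compare early and late blocks.

Now we follow the signal to the decision. A name could steady our memory of each reference or reduce careless choices, steepening the curve without altering what the receptors send. That limits the mechanism we can claim, but it is still a real effect of naming.

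Given randomization, a blind tester and matched bottles, we can conclude that being told the identities modestly improves how consistently people sort these sugar and pepper mixtures. We haven't shown that the nose becomes more sensitive, or that the benefit extends to other odors.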